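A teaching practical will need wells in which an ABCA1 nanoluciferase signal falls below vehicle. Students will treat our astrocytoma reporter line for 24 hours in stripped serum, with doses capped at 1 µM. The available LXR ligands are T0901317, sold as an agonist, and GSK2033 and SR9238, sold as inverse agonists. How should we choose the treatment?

Comments: Spurious nanoluciferase activation by SR9238 is the obvious worry, but it arises above 1 µM, beyond the cap.

Choosing by catalogue description can mislead when it stands in for an unknown response, since related ligands probably favour different coregulators. BE1218, for example, carries the inverse agonist label yet appears to partially activate this reporter. Here, however, the only candidates are GSK2033 and SR9238, and both suppress this reporter in this cell type, medium and exposure. The usual choice is right.

1. Take either GSK2033 or SR9238 for the suppressed wells.
2. Dilute it within the cap, matching solvent in the vehicle wells.
3. Read at 24 hours and compare with vehicle.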